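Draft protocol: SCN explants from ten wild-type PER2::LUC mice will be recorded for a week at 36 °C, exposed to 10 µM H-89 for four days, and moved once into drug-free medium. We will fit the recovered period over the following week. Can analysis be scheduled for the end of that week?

Comments: The date assumes that rhythms resume promptly when treatment ends. Networks lacking cellular clocks may not oblige, leaving nothing to fit. Bmal1-null explants, for reasons unknown, usually stay arrhythmic after prolonged H-89 until they get a second medium change.

That problem belongs to the clock-deficient tissue, however. All your slices are wild type, and these recover immediately after one washout, so the schedule stands.

1. Transfer each insert into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin.
2. Seal the dish and record for the planned week.
3. Subtract drift, fit the period, and compare it with that slice's baseline.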